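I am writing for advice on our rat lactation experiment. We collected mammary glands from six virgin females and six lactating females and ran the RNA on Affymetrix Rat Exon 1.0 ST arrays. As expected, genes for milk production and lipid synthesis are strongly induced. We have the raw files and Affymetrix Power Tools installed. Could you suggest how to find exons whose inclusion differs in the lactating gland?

I would build the whole analysis on RMA, for genes as well as exons. With induction this strong, the alternative of IterPLIER genes and PLIER exons is risky. The former tends to swing more widely than the latter, leaving a remainder that reads as skipping in induced genes and extra inclusion in suppressed ones.

Make two `apt-probeset-summarize -a rma` runs, giving the rat core probesets to `-s` in one and the core meta-probesets to `-m` in the other. Include `-a dabg` with antigenomic probes in the first. Treat p < 0.05 in three or more rats as presence in that group. Accept uniquely hybridizing exons present in either group, provided half or more of the gene's exons are present in each.

The values are already log2, so subtract gene from exon for each animal and test lactating against virgin. That difference is the splicing index.

Evidence for the bias comes from human samples, so verify in your rats that the index shows little or no correlation with gene fold change. Follow up individual exons with RT-PCR.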